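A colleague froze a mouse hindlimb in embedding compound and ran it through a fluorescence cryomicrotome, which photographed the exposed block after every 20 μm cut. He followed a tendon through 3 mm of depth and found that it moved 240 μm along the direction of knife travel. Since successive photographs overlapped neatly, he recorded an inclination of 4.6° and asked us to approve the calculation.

Review: This angle is not established. Block-face images can overlap neatly while accumulating sideways drift that mimics inclination, and aligning on the tendon would erase real slope too. Measure this instrument's drift by surrounding the next limb with fluorescent beads that stay spherical when frozen and span several cuts. A sphere's cross-sections share one lateral centre, so any displacement between them reveals image offsets. Solve for all offsets together by uncertainty-weighted least squares on matched centres, fixing one plane at zero. Subtract them, then recalculate the tendon's angle.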